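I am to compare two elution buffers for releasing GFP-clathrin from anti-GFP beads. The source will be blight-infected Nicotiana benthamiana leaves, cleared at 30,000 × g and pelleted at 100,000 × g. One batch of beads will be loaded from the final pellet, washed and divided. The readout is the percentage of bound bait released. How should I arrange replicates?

Uneven infection would be the usual worry, but every tube comes from one batch.

I do notice a discarded pellet, and a selective loss can skew whatever remains. Enriching proteoglycans by their charged sugars similarly misses fragments without sugars. In these leaves, effectors co-purify mainly from the 30,000 × g pellet, probably on larger endosomes, so an effector search should start there.

To mislead me, though, the loss would have to affect my readout. I am measuring release of bait already on the beads, and both buffers face identical material. Missing effector cannot change that comparison.

I'll keep the spins, assign four equal bead aliquots to each buffer, and calculate released bait over released plus retained bait for every tube.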